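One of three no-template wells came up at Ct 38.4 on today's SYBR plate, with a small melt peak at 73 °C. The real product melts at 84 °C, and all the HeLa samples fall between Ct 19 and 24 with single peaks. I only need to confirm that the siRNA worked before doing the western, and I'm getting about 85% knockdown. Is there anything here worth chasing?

No, go ahead with the western. A Ct of 38.4 in one well, melting 11 °C below your product, is almost certainly primer dimer. It is absent from your sample melts and more than 14 cycles behind your latest sample, so it has no bearing on the 85% knockdown. I'd only revisit it if future no-template wells show the 84 °C peak or come within about five cycles of your samples.

Protein can lag behind mRNA, so harvest at 48 to 72 hours after transfection, adding a 96-hour well if the protein is long-lived.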